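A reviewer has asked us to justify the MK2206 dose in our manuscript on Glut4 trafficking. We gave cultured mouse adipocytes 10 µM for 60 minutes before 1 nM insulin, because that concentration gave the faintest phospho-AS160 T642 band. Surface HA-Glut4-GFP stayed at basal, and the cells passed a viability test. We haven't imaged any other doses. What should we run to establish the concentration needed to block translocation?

Repeat the titration with imaging as the deciding measurement, because you may be using about ten times more drug than necessary. Translocation can be gone well before the T642 band is, so selecting the faintest lane pushes the dose too high.

Keep your timing, and step down from 10 to 0.01 µM in half-logs, including vehicle and a no-insulin partner for every condition. Score background-corrected surface HA/GFP in around 50 unpermeabilized cells each, over three or more experiments. Divide the insulin-induced rise at each dose by the rise in vehicle. Adopt the lowest concentration that falls under a limit chosen in advance, such as 10%, even if its band is strong.

At that concentration, show that cells expressing near-endogenous amounts of MK2206-resistant Akt2-W80A recover a normal insulin dose-response. This demonstrates that the block works through Akt, which viability cannot do. Resistance is established only up to 1 µM, so failed rescue at 10 µM would be ambiguous.

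Other groups' experience varies, so check the relationship yourselves and show the reviewer matched blots beside the imaging curve.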